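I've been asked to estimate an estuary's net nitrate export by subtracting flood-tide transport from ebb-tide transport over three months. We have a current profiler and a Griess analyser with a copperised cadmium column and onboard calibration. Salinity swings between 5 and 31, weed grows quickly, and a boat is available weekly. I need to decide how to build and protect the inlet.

Protection that works by releasing something makes the inlet a sample treatment, and one that calibration skips. Residues from a treatment can inhibit the next step, so that real material gives too little signal. I'm reminded of blood culture sequencing, where an extra step to remove human cells can wreck the nanopores, probably by leaving contaminants in the DNA.

Copper mesh would be my tempting extra step, and the colour reaction its casualty. The known bias tends to grow with salinity, so the saltier flood could lose a larger share than the ebb. Both transports would be too small, and I couldn't count on the errors cancelling.

With copper at the inlet, this kind of analyser can report 20–90% too little nitrate. The inferred cause is Cu(I) breaking down the diazonium intermediate, with estuarine thiols and chloride keeping the copper in that state. I can't argue from the copperised column, whose coating should stay metallic, or from Cu(II) spikes, which cadmium systems tolerate.

So I'll build the inlet from a 0.45 µm polyethersulfone filter, a plastic holder and a plastic guard, with no brass, bronze or copper paint nearby. We'll change filters on each boat trip and see whether weekly is enough. I'll also collect timed bottles away from the inlet on both flood and ebb, and plot any shortfall against salinity.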